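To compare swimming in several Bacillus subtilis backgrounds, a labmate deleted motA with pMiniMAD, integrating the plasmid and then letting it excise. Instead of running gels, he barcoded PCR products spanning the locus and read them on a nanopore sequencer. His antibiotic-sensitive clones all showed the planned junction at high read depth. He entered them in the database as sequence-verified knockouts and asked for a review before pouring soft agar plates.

The database entries should stay provisional. Every read came from an amplicon of the native locus, so extra depth says nothing about the rest of the chromosome. Antibiotic sensitivity shows only that the marker is gone. During integration and excision, a clone can gain the target at another site, although its parent had just one copy. If that copy were expressed, the supposed mutant might still swim.

He should design two primers wholly within the removed part of motA, avoiding retained ends and sequence shared with its paralog motP. He should run them on each purified candidate, the parent and a no-template control, and amplify an unrelated gene from the same candidate DNA. A clone passes when the controls behave, the internal product is missing and a backbone PCR is negative. Any clone that still gives the internal band after restreaking and fresh extraction should be discarded.

The concern rests on a brief observation in B. subtilis, with no known rate. His sequencer could also settle it, provided he sequenced whole genomes deeply enough and found no reads from the deleted region.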